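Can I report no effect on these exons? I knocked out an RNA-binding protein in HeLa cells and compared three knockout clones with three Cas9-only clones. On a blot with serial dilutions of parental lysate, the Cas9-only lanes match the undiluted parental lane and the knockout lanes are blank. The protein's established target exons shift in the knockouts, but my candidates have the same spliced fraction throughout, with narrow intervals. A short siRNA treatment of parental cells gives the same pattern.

Start by comparing the controls' protein level with that of the parental cells, which your blot already does. A negative result can mislead when selection leaves control clones with so little protein that removing the remainder changes almost nothing. Your controls have the full amount, so that concern does not apply. The established targets also respond, and acute depletion agrees.

Go ahead with the ordinary knockout versus control comparison. Report the differences with their intervals, and conclude that the protein has little influence on these exons under your culture conditions.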